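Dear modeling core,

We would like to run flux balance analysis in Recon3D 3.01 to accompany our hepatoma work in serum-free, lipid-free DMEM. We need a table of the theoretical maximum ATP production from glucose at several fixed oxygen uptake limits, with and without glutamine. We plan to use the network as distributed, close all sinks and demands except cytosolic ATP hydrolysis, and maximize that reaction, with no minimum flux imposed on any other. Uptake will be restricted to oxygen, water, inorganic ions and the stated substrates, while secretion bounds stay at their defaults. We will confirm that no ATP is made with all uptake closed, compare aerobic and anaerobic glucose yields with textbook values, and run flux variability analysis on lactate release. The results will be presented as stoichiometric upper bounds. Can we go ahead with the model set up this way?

Recon3D pools reactions from across human tissues, so my first thought is that it can use routes your hepatoma cells do not express. That would trouble me if you were predicting their actual fluxes. For a stoichiometric upper bound, however, a generic network is appropriate, since removing unexpressed reactions could only lower the maximum or leave it unchanged.

I next wonder about the lipid-free medium. A human model required to grow can become infeasible when it is denied lipids or other biomass precursors, and your uptake list omits even the essential amino acids. But you impose no minimum flux on biomass or anything else, so nothing has to be built. Carriers such as NAD and coenzyme A are recycled at steady state and need no net supply. The missing nutrients should therefore leave ATP production feasible.

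The more serious possibility in a network this large is free energy, arising from sinks that supply metabolites or from cycles that generate ATP or a proton gradient. Closing the sinks and demands removes the first source, and maximizing ATP hydrolysis with all uptake closed tests for the second. A shortcut that operates only when substrate is flowing could escape that test, but your glucose comparisons should expose a substantial one as a departure from roughly 30 to 32 ATP aerobically and two anaerobically.

Default secretion bounds let the model release products that your cells might not, particularly when glutamine is available and oxygen is scarce. That freedom belongs in a theoretical maximum. It can also leave several flux patterns with the same ATP output, but the optimal value remains unique, and your variability analysis will show whether lactate release is fixed or merely one option. With glutamine present, the value will naturally be the total from both substrates.

I am confident that the setup matches the claim you intend to make, and the checks you have listed cover the plausible failures. Please go ahead as planned.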